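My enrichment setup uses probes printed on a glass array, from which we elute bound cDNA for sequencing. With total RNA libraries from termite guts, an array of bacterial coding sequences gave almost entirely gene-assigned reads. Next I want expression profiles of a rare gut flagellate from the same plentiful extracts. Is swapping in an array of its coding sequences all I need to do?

Also poly(A)-select an aliquot before building the flagellate libraries, assuming your transcripts are tailed. Washing an array may leave substantial eukaryotic rRNA despite your bacterial success. Without selection, anticipate 20-30% coding among flagellate reads, nearer 20% for a rare species. With it, anticipate roughly half.

Set depth by dividing wanted counts by the flagellate-mapped fraction and then by the coding fraction, adding extra for duplication. Not every lab sees this problem, so try your poorest sample first, aligning to all organisms and including multimappers when measuring rRNA.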